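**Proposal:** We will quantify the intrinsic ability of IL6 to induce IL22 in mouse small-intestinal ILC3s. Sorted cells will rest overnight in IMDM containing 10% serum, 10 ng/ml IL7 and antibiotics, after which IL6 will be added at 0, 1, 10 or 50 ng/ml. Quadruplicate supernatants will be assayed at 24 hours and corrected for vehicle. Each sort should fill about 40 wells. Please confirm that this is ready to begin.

**Review:** The aim concerns one factor acting alone, yet that factor is never tested without another active one. Holding something constant stops it from varying, but does not stop it from interacting. Any response that requires both appears only in treated wells and passes straight through a baseline correction.

In this design, whatever IL7 and IL6 achieve together would be recorded as intrinsic IL6 activity. The likely error is an overestimate, because IL7 at this concentration can enhance IL6-induced IL22 despite inducing almost none itself. That is established only in a lymphoma line, so its size in ILC3s must be measured.

Please wash out the IL7 after the rest, make up the stimuli without it, and restore it to half of the wells. Four IL6 levels and a 10 ng/ml IL23 control, in both arms and in quadruplicate, use exactly your 40 wells. After a poor sort, sacrifice a dose before the IL7-free arm, but keep 10 ng/ml, since saturation can conceal synergy.

At each dose, calculate A as IL6 alone minus vehicle, and B as both cytokines minus IL7 alone. A addresses your aim, while a consistently positive B − A across sorts indicates a more than additive response. Before accepting either, recalculate per viable cell and confirm that the deprived cells still respond to IL23.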